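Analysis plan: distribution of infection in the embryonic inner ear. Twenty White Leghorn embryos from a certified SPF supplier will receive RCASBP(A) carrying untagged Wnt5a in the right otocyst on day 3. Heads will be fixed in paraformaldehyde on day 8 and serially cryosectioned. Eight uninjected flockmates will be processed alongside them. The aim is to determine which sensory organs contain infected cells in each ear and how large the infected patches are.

Primary readout. Infection will be scored from subgroup A envelope. Sections will receive chicken anti-A serum overnight at 4°C, followed by fluorescent anti-chicken IgY. If the serum fails validation, we will substitute in situ hybridization against the A-specific regions of gp85.

Rationale. Staining for p19 or p27 would also detect Gag from endogenous subgroup E proviruses, which is common in SPF embryos and can mimic clones. Because it is patchy and differs among flockmates, neither blank controls nor a blank left ear can validate a Gag-positive patch in the right ear.

Validation. Support for the serum is limited and unpublished. We will titrate from 1:5000 on known infected and uninjected sections and include a secondary-only control. Every fifth section of the uninjected heads will be stained for Gag, and any positive regions must be envelope-negative on adjacent sections. The chance that this screen misses affected embryos is (1−p)^n, or about 4% for eight embryos at one-third prevalence.

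Scoring. Patch areas will be measured from envelope signal alone, whatever the screen shows. Wnt5a expression will be assessed separately.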